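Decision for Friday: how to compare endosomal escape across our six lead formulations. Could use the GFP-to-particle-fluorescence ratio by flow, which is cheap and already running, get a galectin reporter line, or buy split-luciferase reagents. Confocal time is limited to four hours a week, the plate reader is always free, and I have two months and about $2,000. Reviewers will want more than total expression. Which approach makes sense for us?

I'd keep the flow ratio for all six formulations and add a galectin reporter as the independent evidence. The ratio measures expression per particle taken up, so it also reflects RNA integrity, translation, cell health and dye quenching. Galectin puncta show endosomal damage directly, and together they make a much stronger case.

Get a fluorescent galectin-9 line if you can, since it is well established for LNPs, though galectin-8 also works. Request it now, as paperwork may be the slowest step, and choose a colour that avoids your GFP and particle label. If it won't arrive within two weeks, transduce your own cells or immunostain endogenous galectin.

Fixing the cells makes four confocal hours enough. Use glass-bottom 96-well plates, run a pilot at 1, 2, 4 and 8 hours, then compare all six at the best time, starting around 0.1, 0.3 and 1 µg/mL RNA. Include untreated cells and 1 mM LLOMe for 30 minutes as a positive control. Count puncta automatically in at least 100 cells per condition, across three independent experiments. A widefield microscope is often good enough too.

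Run flow at matched doses below saturation, reading uptake at about 4 hours and GFP at 24, with a viability dye. Use background-subtracted intensities and correct for each formulation's brightness, or a dimly labelled particle will look falsely efficient. Back-gate particle-positive, GFP-negative cells onto scatter too. LNPs can produce damaged, low-FSC cells that take up particles but barely express, which mimics poor escape, and a fixable dye may miss some. If you see them, check unfixed cells with propidium iodide and annexin V, calculate the ratio on healthy cells, and report the damaged fraction alongside. Allow three weeks for setup and three for repeats, leaving two spare. The cells, plates and reagents should fit your budget.

Split luciferase is the better choice if your cargo is a protein or peptide, or you expect to screen dozens more formulations. For mRNA, it usually means loading a surrogate cargo that may behave differently, and cells plus substrate could use most of your money.

In the paper, describe the puncta as endosomal disruption, since damage doesn't guarantee RNA release. If reviewers want more, single-molecule FISH for cytosolic mRNA on your best and worst formulations is a good follow-up.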